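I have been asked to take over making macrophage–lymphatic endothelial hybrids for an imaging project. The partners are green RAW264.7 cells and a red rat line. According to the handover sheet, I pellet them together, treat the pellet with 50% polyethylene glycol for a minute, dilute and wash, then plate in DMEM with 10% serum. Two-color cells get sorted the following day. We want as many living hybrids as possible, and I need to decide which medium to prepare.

Spontaneous fusion between these cells is rare in serum-rich medium. If I were relying on it, I would allow overnight attachment and then give them five days in serum-free DMEM with 1% albumin. Here, though, polyethylene glycol drives the membranes together before plating, so the medium only has to support recovery. Starving the cells would risk losing hybrids. I will prepare the usual 10% serum medium, follow the sheet, and sort live, single, double-positive cells, checking a sample for mixed cytoplasm and multiple intact nuclei.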